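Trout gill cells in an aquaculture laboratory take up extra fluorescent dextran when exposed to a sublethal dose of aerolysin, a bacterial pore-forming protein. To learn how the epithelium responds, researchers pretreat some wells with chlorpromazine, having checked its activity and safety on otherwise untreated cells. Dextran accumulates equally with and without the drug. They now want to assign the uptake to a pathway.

A quick verdict of clathrin independence could mistake injured cells for cells using another pathway.

Suppose aerolysin induces uptake U, and the drug blocks a fraction b. If the pair damages membranes, leakage or repair could contribute an extra signal D. The observed drop is then U − [(1 − b)U + D] = bU − D. Seeing no drop implies b = 0 only when D is negligible, which testing each agent separately cannot establish.

Therefore, score the percentage of propidium iodide-positive cells during uptake with neither agent, each alone and, above all, both. Repeat down an aerolysin dilution series. Interpret only doses that stimulate uptake with under about 5% staining and no extra damage from the drug. Lacking such a dose, replace the drug.

Express fluorescence relative to time zero, divide by the corresponding aerolysin-free curve, and compare areas within each run. Check the answer using unrelated perturbations with identical damage controls.

This model is tentative, drawing on limited evidence from pneumolysin in glia. Staining will tell you whether gill cells are sensitized.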